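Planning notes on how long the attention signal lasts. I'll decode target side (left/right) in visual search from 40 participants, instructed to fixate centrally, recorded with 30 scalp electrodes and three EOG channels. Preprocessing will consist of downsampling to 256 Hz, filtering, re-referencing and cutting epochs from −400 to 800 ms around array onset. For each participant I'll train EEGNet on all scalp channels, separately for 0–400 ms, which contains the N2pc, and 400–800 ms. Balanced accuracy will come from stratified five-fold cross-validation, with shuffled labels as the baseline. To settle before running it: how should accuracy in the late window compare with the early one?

Nothing in this pipeline removes eye movements, and the targets are lateral. Despite fixation instructions, people often glance towards a target, typically from about 200 ms onwards. Each degree of rotation gives roughly 15 µV in the horizontal EOG, and a substantial fraction reaches the lateral frontal electrodes, whereas the N2pc is only about 1–2 µV. Leaving out the EOG channels therefore won't hide gaze from EEGNet. The artifact follows target side, so it survives cross-validation, while shuffled labels still give 50%.

I should expect late accuracy to match or even exceed early accuracy, because gaze can stay displaced after the N2pc has faded. Sustained neural activity may contribute, but this comparison couldn't tell me how long attention lasts.

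Before running it, I'll add rejection of trials with horizontal EOG steps, remove residual ocular components with ICA, and check the left-minus-right EOG averages. I'll also decode from EOG alone and from posterior channels alone. Late decoding will count as neural only if it survives cleaning and has a posterior distribution.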